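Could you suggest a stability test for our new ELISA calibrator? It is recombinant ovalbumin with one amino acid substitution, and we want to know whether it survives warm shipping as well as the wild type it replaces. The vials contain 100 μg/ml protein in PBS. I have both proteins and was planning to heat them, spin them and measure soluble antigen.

Your plan is appropriate. Buffer tests can miss a defect when the question concerns a crowded environment, such as a cell, where macromolecules promote aggregation. Your calibrator travels in dilute PBS, so there is no reason to add a crowder.

Heat both proteins side by side at 100 μg/ml in that PBS, using triplicates across a temperature series. Chill, centrifuge and express soluble antigen relative to each protein's refrigerated control. Compare the fitted midpoints with confidence intervals, then confirm with a hold at the expected shipping temperature and duration.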